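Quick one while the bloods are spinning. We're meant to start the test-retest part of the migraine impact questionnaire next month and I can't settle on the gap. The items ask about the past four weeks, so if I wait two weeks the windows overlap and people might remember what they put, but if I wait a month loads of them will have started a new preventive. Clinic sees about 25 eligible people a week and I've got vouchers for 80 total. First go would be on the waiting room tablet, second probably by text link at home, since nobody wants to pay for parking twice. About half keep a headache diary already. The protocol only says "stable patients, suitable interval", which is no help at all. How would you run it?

I'd use a seven-day gap, accept replies up to day ten, and have people complete both rounds by text link at home. Overlapping recall windows are fine, because you want them rating much the same period. Memory may flatter agreement a little, but treatment changes over a month would do more damage. Using the link twice also avoids mixing measurement error with the effects of device and setting.

Take consent in clinic and send the first link the next day, so both rounds follow the consultation. Enrol people whose preventive has been unchanged for two to three months and isn't due to change before the retest. Hide their earlier answers and send reminders on days eight and nine.

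Define "stable" in writing now as no treatment change plus "about the same" on a global change question at retest. Ask both times whether they have a migraine right then, since an attack can colour answers. Use the existing diaries for a sensitivity check only, as requiring one would halve your pool.

Recruit 80 and give the voucher after the second form. If half of those eligible agree, that takes six or seven weeks and should leave roughly 50 to 60 stable pairs, enough to estimate an ICC of 0.8 to within about 0.1. Report the two-way, absolute agreement, single-measure ICC with its confidence interval, the standard error of measurement and a Bland-Altman plot. Check the yield after the first 20, while there is time to adjust.

Fourteen days is better if the questionnaire has only a handful of easily remembered items, though you'll lose more people to new treatment. If the protocol requires the waiting room tablet, keep that as the baseline and add the two home rounds. Failing that, use the same web form in both places and report that the setting differed.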